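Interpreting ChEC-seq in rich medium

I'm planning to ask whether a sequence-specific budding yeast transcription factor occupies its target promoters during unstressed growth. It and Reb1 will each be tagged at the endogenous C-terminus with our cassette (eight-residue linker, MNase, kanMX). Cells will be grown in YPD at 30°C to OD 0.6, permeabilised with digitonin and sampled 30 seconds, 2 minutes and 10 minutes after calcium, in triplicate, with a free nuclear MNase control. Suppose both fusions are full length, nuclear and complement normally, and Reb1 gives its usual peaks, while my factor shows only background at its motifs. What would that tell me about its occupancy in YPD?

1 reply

ChEC reports cutting near a tethered nuclease, so the question is whether your factor could sit on its motifs without producing cuts. A broken or mislocalised fusion would do that, but full-length nuclear protein and normal complementation argue against both. Failed permeabilisation or calcium activation is also unlikely, since Reb1 works under the same protocol.

Timing seems a poor explanation too. A scarce factor might give little at 30 seconds, and background can swamp specific cleavage by 10 minutes, but you span that range with an intermediate sample and a free MNase comparison. The factor could leave DNA during harvesting, particularly if it responds to nutrients, although nothing you describe points that way.

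What your controls leave open is reach. Eight residues span only about three nanometres fully stretched, and usually less. MNase therefore cuts only if the factor's C-terminus lies near exposed DNA, or has a flexible tail that lets it get there. If that end is held away from the helix by a rigid domain or partner proteins, a fully bound factor could give background. Reb1 shows that the linker suits Reb1's geometry, which says little about yours. Complementation shows that your protein does its job, and that job never requires MNase to touch DNA. Triplicates would simply reproduce the same blind spot.

So I would read the result as no detectable cleavage by this fusion, with occupancy in YPD unresolved. I am confident of that limit, though poor reach is only a risk and the factor may really be unbound until stressed.

Since the strains are still to be made, build both fusions with a flexible linker of roughly 30 to 40 residues. Then include a condition in which your factor is expected to bind, using the same strain. Peaks there and none in YPD would support low or absent occupancy during unstressed growth, whereas background in both would leave you unable to call the promoters empty.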